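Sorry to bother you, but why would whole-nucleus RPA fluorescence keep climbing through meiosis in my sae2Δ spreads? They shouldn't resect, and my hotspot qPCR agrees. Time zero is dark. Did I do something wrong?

You probably did nothing wrong. My best bet is that you're seeing real RPA that isn't on resected Spo11 breaks. Your qPCR reports on one kind of site, whereas whole-nucleus fluorescence includes all the RPA that survives spreading. A dark time zero argues against constant antibody background, but those cells haven't replicated or entered prophase, so they aren't a complete negative control.

I'd consider these sources, in order:

- RPA can form large clumps in DAPI-poor regions without resection. Their nature is unknown, but they're common in rad50S, so I'd suspect them in sae2Δ, which has a similar block.
- Premeiotic replication loads RPA, and in an asynchronous culture the average can climb for hours as cells enter S phase. Rising RPA abundance or retention on chromatin could add to it. Check DNA content by flow cytometry, and costain for Zip1 to compare nuclei at the same stage.
- The measurement may drift with time point. Larger spreads collect more background, and poorly spread nuclei retain soluble RPA. Subtract local background, plot intensity against DAPI area, and score only flat nuclei stained and imaged together.
- There may be a little break-dependent ssDNA, from unwinding or limited processing. A restriction-based qPCR assay misses tracts that stop short of its first site, although I wouldn't expect much of this in sae2Δ.

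First, overlay RPA and DAPI in your existing images. Score any clumps separately, then remeasure the same nuclei on chromatin outside them, leaving holes in the DAPI mask unfilled. If the curve flattens, clumps explain the rise. Diffuse or finely grainy signal would fit replication or general retention, while distinct bright foci on chromatin in late nuclei would justify a Rad51 or Dmc1 costain.

If the rise remains, run spo11-Y135F sae2Δ beside sae2Δ, sampling at 0, 2, 3, 4 and 6 hours and measuring about 50 nuclei each. Include wild type or dmc1Δ as a positive control for both staining and qPCR. If the double mutant climbs just as much, the signal is independent of Spo11 breaks, and that curve becomes your baseline. If it stays lower after replication, the difference is break dependent. That alone doesn't establish resection, so I'd look for processing with a hotspot Southern, where unresected breaks give sharp bands.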